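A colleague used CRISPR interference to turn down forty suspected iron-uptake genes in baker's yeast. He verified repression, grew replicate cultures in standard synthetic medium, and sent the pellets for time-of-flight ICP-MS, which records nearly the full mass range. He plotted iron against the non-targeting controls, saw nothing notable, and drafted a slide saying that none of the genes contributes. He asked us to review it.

Well-fed yeast with impaired iron uptake can accumulate molybdenum while Fe, Cu, Co, Mn and Zn look normal. The slide is therefore premature. He should extract Mo, normalize for biomass and plate, and flag knockdowns about 3.5 robust standard deviations above the control median. Equally low Fe or Cu also counts, as other labs observe such drops. High Mo suggests iron deficiency first, including through copper shortage, and mitochondrial trouble second. Supplement rescue and glycerol growth help distinguish them. Evidence for Mo rising alone is slim, so he should check a fet3 deletion.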